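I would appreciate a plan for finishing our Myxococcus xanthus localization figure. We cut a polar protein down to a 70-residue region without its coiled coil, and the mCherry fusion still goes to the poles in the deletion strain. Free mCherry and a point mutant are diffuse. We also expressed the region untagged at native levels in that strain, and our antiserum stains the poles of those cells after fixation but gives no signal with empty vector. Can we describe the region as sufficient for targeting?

Yes, and you can finish with the strains you have. A fragment that has lost its coiled coil deserves a second look when all the evidence comes from mCherry, because that tag seems able to pair weakly and make up for the lost dimerization. I would then ask for monomeric and dimerizing GFP fusions. Your untagged region, however, reaches the poles in cells containing neither mCherry nor the full-length protein. Tag association cannot be what puts it there.

First, place the antibody staining beside the live images, with the empty-vector cells shown at the same exposure. Next, include free mCherry and the point mutant to show that the pattern depends on the region's sequence. Then score the fraction of cells with polar foci, using about 100 cells from each of three cultures, and report the live and fixed samples separately.

In the text, state that the region is sufficient for polar localization. Avoid calling it a monomer, since it could associate with itself, and run a complementation assay if you also want to claim that it functions.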